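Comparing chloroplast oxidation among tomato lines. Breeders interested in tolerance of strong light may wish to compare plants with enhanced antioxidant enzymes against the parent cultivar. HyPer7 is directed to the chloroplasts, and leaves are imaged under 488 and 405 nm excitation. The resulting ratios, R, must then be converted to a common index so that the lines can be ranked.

Test the direction of every line's DTT response against mock before accepting it as a minimum. Altered redox balance, including peroxidase overexpression, can make DTT oxidise HyPer7, so individually calibrated lines may seem better protected than they are. This behaviour is not established in tomato, which makes the test essential.

Where R does not fall, use chloroplast-targeted ascorbate peroxidase by itself, after showing that it lowers R against matched controls. Rank by 100 × (R − Rmin)/(Rmax − Rmin). Without a validated floor, apply the parent's endpoints to all lines, provided peroxide maxima agree, and state that reference.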